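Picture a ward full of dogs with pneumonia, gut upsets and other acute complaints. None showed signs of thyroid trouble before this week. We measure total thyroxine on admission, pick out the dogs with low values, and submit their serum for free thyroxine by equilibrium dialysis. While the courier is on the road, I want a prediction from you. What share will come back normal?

Begin by asking the laboratory for its figure in sick euthyroid dogs with low total thyroxine. The textbook answer, over 80%, also counts dogs with normal totals, and they flatter the test. Without local figures, give me a range, from roughly 40% to almost everyone. Findings are few and inconsistent, and we don't know why. Even identical sera can be classified very differently under different measurement conditions, so check locally. And when both hormones are low, hold off diagnosing hypothyroidism. Let the dog recover, then retest two to four weeks after discharge.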